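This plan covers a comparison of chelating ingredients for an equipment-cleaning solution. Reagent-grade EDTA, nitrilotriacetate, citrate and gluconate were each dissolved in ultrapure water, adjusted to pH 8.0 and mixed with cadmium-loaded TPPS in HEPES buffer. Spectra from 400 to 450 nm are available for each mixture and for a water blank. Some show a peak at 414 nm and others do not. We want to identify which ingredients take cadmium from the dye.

A missing 414 nm peak is ambiguous when protein is present, because protein can bind and red-shift the liberated dye, an effect that 0.1% SDS suppresses. These solutions contain only pure small chelators, so the detergent-free spectra can be scored directly.

We will subtract the blank and count a rise at 414 nm paired with a drop at 432 nm as cadmium removal, using EDTA as the positive reference. Ingredients showing neither change will be listed as not competing detectably at the tested concentration, which leaves weaker binding possible.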